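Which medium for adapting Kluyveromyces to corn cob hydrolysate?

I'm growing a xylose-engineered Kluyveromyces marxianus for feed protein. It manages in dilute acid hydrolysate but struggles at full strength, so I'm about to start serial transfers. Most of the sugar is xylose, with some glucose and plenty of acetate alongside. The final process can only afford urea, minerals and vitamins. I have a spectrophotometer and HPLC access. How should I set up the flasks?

Best answer: Most people would first put the process recipe in every flask. If those cultures stall before xylose, though, you may breed hardy cells that leave your main sugar behind.

Feed most lines 10 g/L yeast extract so they grow dense and finish the xylose, and keep the rest on minerals. Reseed at OD600 0.1 or below, because crowding shelters unadapted cells. Afterwards, test individual clones in strong urea-mineral hydrolysate, keeping those with the least leftover xylose and most biomass. Some should manage without extract.

This rests on narrow evidence, so check by HPLC where your species stops.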